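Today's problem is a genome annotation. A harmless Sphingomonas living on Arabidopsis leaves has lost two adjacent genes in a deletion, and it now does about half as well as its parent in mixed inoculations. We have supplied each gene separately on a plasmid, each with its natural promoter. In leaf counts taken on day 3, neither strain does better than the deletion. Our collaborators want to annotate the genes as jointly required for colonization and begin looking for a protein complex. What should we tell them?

Follow both add-back strains well into the population plateau before assigning any function. The proposed complex rests on the claim that neither gene works alone, and that claim rests on one early harvest.

You might expect a repair to show as soon as the defect does. With a plasmid, it may not. A strain can resemble the mutant throughout rapid growth and resemble the parent much later, even with the natural promoter. If one of our genes behaves that way, our collaborators will be pursuing a partnership that the data never required. The evidence for such delays is slim and comes from Pseudomonas effectors, with no established mechanism, so we need our own time course.

First, chart the parent's growth on these leaves. Pick one date during expansion, one as numbers flatten and one long afterward. Write down the last as the primary endpoint, and raise enough plants to get there.

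Next, mix the parent equally with each test strain, including the plain deletion and an empty-vector control. Collect at least three replicates per date, and perform the experiment three times. Check that recovered bacteria still hold their plasmids.

Now divide the test-to-parent ratio on each leaf by the ratio you applied. That is the competitive index. Work with its logarithm, and draw the confidence intervals.

For each date, ask whether the deletion is still losing, since only then can you judge rescue. Ask next whether either add-back significantly beats it, and finally whether that add-back still falls short of 1. Falling short means partial rescue, while a tight interval around 1 supports full rescue.

If one gene restores fitness late, annotate that gene as sufficient to rescue the late defect. If neither does, test the constructs for costs in the parent, on leaves and in rich medium, and try chromosomal copies. A joint requirement also needs evidence that both genes together rescue.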